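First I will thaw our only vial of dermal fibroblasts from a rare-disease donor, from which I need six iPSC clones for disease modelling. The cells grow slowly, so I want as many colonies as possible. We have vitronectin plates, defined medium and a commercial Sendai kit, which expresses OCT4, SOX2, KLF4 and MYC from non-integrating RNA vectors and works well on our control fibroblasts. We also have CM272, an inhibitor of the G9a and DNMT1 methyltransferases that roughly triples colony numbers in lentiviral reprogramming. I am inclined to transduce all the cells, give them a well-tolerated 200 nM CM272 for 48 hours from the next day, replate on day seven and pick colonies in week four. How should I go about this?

Six clones from one vial leave little room for failure, so tripling the yield is tempting. But would a gain with lentivirus carry over to Sendai? A lentivirus integrates, and its genes are then read from chromatin, where inhibiting G9a and DNMT1 may help keep them active. Sendai remains RNA in the cytoplasm and must keep copying itself to supply the four factors. The drug could still loosen the cell's own pluripotency genes, but it has no vector silencing to relieve.

What else would it loosen? These enzymes also repress endogenous retroelements and restrain interferon genes. Released retroelements can produce double-stranded RNA, which triggers interferon and then antiviral proteins such as PKR and OAS. These block translation and destroy RNA. Treatment on days one to three would therefore risk strengthening antiviral defences just as the vectors are building up. An integrated provirus would outlast that response, whereas a lost RNA genome is gone for good. Sendai has interferon antagonists, and slowly dividing cells lose methylation slowly, so the effect could be modest. Still, G9a inhibition can act without division, and the infection itself provides an interferon stimulus.

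Does good tolerance at 200 nM reassure me? It makes direct toxicity a minor concern, but cells can look healthy while suppressing a virus, and I might discover the failure only in week four. Are the vitronectin, medium or day-seven replating a problem? Those are standard for this kit. Slow growth could lower efficiency, but even 0.01 percent of 100,000 cells gives ten colonies, so six clones are plausible without an enhancer.

I would leave CM272 out and use the Sendai protocol that already works on the controls. I am not certain the drug would reduce colony numbers, but the risk is too credible for irreplaceable cells. I would also expand the fibroblasts briefly and freeze a reserve before transducing the rest at low passage, then replate and pick as planned.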